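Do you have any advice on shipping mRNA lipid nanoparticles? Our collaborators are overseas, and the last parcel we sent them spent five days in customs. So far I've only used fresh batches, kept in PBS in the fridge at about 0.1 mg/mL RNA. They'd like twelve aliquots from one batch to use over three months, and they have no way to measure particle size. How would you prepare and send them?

I'd freeze them in sucrose as single-use aliquots and ship on dry ice. Avoid freezing in plain PBS, which shifts pH and offers no protection against aggregation.

Dialyze or spin-exchange a fresh batch into 20 mM Tris, pH 7.4, and add sucrose to 10% w/v, keeping RNA around 0.1 mg/mL. Sterile-filter, dispense 100 to 200 µL into screw-cap tubes, and freeze at −80 °C. Make about twenty so you both have spares.

Freeze tolerance depends on the formulation, so first compare a thawed aliquot with fresh material. I'd want size within about 20%, PDI below 0.2, encapsulation above 85% and similar expression. If it fails, try 15% sucrose or trehalose, with fresh refrigerated shipments as the fallback.

Use a courier that replenishes dry ice in customs, pack for at least ten days, and include a temperature logger. Seal the tubes in a gas-barrier pouch, because CO2 can acidify them. Ship on a Monday with UN1845 labeling and import paperwork agreed beforehand.

Your collaborators should store them at −80 °C, thaw at room temperature, mix gently and never refreeze. Have them discard tubes with visible aggregates and run a simple expression test on arrival. You can cover sizing by testing retained aliquots monthly, including one held on dry ice for the length of the journey.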